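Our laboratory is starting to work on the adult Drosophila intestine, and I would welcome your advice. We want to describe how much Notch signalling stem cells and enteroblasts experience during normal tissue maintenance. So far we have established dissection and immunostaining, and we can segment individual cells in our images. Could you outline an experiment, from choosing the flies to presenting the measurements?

Build the experiment around E(spl)mβ-lacZ. Stem cells have modest but real Notch activity, which this line generally reveals alongside far brighter enteroblasts. The familiar Su(H)GBE-lacZ is good for marking enteroblasts, but it makes stem cells look inactive, and collecting more light is unlikely to help.

1. Obtain the mβ line, from another laboratory if necessary. An mα or m3 readout would need validation. Avoid treating m8 as equivalent, because it also responds to Notch-independent proneural feedback.
2. Raise flies with the reporter, without it, and with the reporter plus Notch RNAi. Restrict knockdown to adults using Dl-Gal4 or esg-Gal4 with temperature-sensitive Gal80, transferring them from 18°C to 29°C for up to a week. Match controls for temperature and reporter copy number.
3. Label Delta, β-galactosidase and DNA, ideally with esg-driven GFP marking progenitors. Score small Delta-positive cells as stem cells and adjacent Delta-negative progenitors as enteroblasts, regardless of reporter staining.
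4. Adjust acquisition on a few guts until stem cells are distinguishable from reporter-free background. Add a shorter, cross-calibrated exposure if enteroblasts saturate.
5. Shrink each three-dimensional mask inward to reduce light from neighbours. Calculate corrected intensity as the mean within that mask minus the median of matching reporter-free cells.
6. Display continuous distributions for both populations and the controls. A cutoff suited to enteroblasts would erase the faint population.
7. Confirm that Notch RNAi reduces stem cell staining nearly to background, which tests whether it depends on Notch. Expect clusters of stem-like cells and a loss of bright enteroblasts. To exclude spillover, also look for signal in normal stem cells that have no bright neighbour.

Present the outcome as accumulated transcription, because β-galactosidase persists. The reporter has qualitative support, without an established linear response or numerical ratio between the cell types, so use your controls to check that this quantification works in your hands.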